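Struvite, the mineral wanted in a premixed magnesium phosphate bone cement, holds six waters of crystallization. Grind the starting powder finer to encourage reaction, and you mainly obtain a rival mineral holding just one, probably because water struggles to enter the paste.

Fluorine analysis has a similar trap. A furnace must be hot enough to form gallium fluoride, whose light absorption is measured, but further heating lets calcium lower the reading, probably by seizing fluorine. In both, extra effort benefits a competitor.

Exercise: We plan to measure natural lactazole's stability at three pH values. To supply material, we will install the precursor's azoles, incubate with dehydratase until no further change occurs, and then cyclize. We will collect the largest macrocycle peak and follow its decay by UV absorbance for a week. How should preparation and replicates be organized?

Solution: Dehydrating to a standstill resembles the extra grinding or heating, and the competitor is an overdehydrated peptide. UV monitoring would not identify it, so every replicate would report another compound's stability as lactazole's.

Prior azole formation does not limit the dehydratase to the native four serines. With macrocyclase absent it converts all five, and the largest peak is Dha4-lactazole, 18 Da light. Here the cure lies in the order of addition, although adding the last two enzymes together after the azoles gives a product 18 Da heavy. Make one batch with all enzymes present initially, at 1–2 µM, overnight at 25 °C. Verify m/z 701.20 rather than 692.20 or 710.21 for the doubly charged ion, match an authentic standard, and only then divide it into triplicates at each pH.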